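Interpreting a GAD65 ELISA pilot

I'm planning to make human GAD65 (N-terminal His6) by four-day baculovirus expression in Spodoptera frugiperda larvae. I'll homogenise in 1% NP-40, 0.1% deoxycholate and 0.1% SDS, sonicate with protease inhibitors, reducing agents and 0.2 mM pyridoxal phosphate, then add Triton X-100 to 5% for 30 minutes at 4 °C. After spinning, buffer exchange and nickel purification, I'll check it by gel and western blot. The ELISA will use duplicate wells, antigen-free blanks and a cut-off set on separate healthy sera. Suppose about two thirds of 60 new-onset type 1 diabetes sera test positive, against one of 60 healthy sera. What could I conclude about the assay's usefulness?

Diabetes autoantibodies mostly recognise folded GAD65, so the first question is whether your extraction preserves it. Your 0.1% SDS is roughly 3.5 mM, against about 16 mM NP-40 and then 80 mM Triton. It will be largely held in mixed micelles, leaving little free to unfold protein. Pyridoxal phosphate at 200 µM also comfortably exceeds the enzyme, which would be about 15 µM even at 1 mg/mL. Extensive unfolding would give few positives, whereas your two thirds approaches the usual 70–80% at onset.

Residual Triton could hinder plate coating, since 5% is roughly 300 times its critical micelle concentration and buffer exchange removes micelles poorly. However, nickel-column washing can remove most of it, and your patient signals would show that enough antigen bound.

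Antigen-free blanks would not reveal antibodies against larval contaminants. To explain your result, though, those would have to occur in about 40 patients but only one control, which is implausible for a purified preparation.

You could conclude that the antigen is recognised by patient sera and that the assay is a promising test for GAD65 autoantibodies. Sensitivity would be about 67% (95% interval roughly 54–78%) and specificity about 98% (roughly 91–100%), using an independently set cut-off. A positive would support autoimmune diabetes, while a negative would not exclude it. This would not establish suitability for population screening, where at 0.4% prevalence only about one positive in seven would be true. Next, compare it with an established GAD antibody assay and include type 2 diabetes sera.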